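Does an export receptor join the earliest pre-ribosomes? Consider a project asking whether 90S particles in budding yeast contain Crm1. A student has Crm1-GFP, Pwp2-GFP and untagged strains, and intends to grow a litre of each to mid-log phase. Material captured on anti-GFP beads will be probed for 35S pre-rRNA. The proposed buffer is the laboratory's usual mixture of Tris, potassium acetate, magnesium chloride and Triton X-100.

A successful Pwp2 pulldown cannot vouch for the Crm1 sample. The proposed buffer supports Pwp2 but can leave Crm1 with no detectable pre-ribosomes of any kind. The controls that count are therefore within the Crm1 eluate: the bait itself and its recognized cargoes, 20S and 27S. When bait is present without them, missing 35S says nothing about 90S particles.

The first recourse is a buffer of 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Here Crm1-GFP retrieves 35S, 27S, 20S and 25S without supplementary Ran. Pwp2 remains selective, retrieving 35S and 23S but no 20S, 27S or 25S.

How far the buffers differ needs checking on portions of the same extracts. Bind for two hours at 4°C with RNase inhibitor, wash four times, and allot one fifth to a Western and four fifths to Northerns. Compare samples with similar bait levels, and judge 35S only in a buffer that enriches both recognized cargoes over the untagged strain.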